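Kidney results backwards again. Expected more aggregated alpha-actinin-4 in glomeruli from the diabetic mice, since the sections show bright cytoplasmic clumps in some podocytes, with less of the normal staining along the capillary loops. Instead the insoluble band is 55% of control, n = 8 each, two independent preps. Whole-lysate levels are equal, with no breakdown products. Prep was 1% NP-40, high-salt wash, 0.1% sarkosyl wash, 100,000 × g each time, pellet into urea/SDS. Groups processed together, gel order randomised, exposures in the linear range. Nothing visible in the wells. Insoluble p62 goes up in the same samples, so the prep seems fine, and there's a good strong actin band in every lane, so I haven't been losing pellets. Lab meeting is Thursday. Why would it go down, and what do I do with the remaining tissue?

My best bet is that my pellet is mostly normal cytoskeleton. That strong actin band suggests F-actin survived the washes, carrying bound actinin-4, which rising p62 doesn't rule out. Less actin binding in diabetic podocytes would fit the weaker loop staining and mask aggregates. Alternatively, the clumps dissolve in my washes.

1. Before Thursday, I'll quantify pellet actin on short exposures and blot any saved supernatants. Extra actinin-4 in NP-40 suggests detachment, while extra in sarkosyl suggests fragile clumps.
2. I'll co-stain sections with phalloidin and p62. Phalloidin-positive, p62-negative clumps would favour rearranged cytoskeleton.
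3. I'll pilot harsher, cold washes on two mice per group: 1.6 M sucrose with 0.5% Triton twice, 1 M NaCl with DNase I overnight, then 0.5% sarkosyl twice, keeping every fraction. If actin persists, I'll depolymerise it with 0.6 M KI for 30 minutes on ice.

If actin clears and a known aggregate run alongside survives, I'll process the rest, blotting total, mild and harsh fractions. Otherwise, I'll quantify clumps by imaging. On Thursday, I'll report possible loss of cytoskeleton-bound actinin-4, with aggregation unresolved and possibly increased.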